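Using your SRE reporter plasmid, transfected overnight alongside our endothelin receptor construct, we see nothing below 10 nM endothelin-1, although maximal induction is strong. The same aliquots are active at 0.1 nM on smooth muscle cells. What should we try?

First, give the cells longer to express the receptor and add a serum starvation step. Serum strongly activates SRE, and residual activity after an overnight transfection can hide responses to low doses. Change to 0 to 0.5% serum the morning after transfection, leave for 16 to 24 hours, then stimulate for 4 to 6 hours with 1 pM to 100 nM endothelin-1.

Your strong maximum shows that both constructs work, and the muscle response clears the peptide stock. If you already starve the cells, or the curve stays shifted, consider these causes:

- Transient co-transfection can cause a gap this large, probably because plasmid copy number varies widely between cells, so adjusting DNA doses may not fix it. Integrate the receptor, select for about ten days and transfect the reporter into that pool. The gain is uncertain for your receptor, so run co-transfected cells alongside.
- The cells may be depleting the peptide. Endothelin-1 binds almost irreversibly, and 100 µL at 0.1 nM contains only 10 fmol, which overexpressed receptors can mop up. Try 1, 3 and 10 ng of receptor plasmid per well of a 96-well plate, with 50 ng of reporter and constant total DNA.
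- Dilute peptide may be sticking to plastic or degrading. Prepare dilutions just before use in low-binding tubes, using serum-free medium with 0.1% BSA.
- Coupling to SRE may be inefficient in your host. Try a little co-transfected Gαq, watching for increased background, or compare an NFAT reporter.

The quickest way to narrow these down is a calcium assay on the same transfected cells. Subnanomolar activity points to the reporter step or losses during the long incubation. You can also transfer medium from wells dosed at 1 nM onto your smooth muscle cells, alongside medium incubated without cells. Activity lost only with cells indicates uptake or degradation, while loss in both suggests adsorption.

An EC50 around 1 nM would be a good result, as a transcriptional reporter may never quite match smooth muscle. If you need more sensitivity than the stable pool gives, use calcium as the readout or screen clones from it for the lowest EC50.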